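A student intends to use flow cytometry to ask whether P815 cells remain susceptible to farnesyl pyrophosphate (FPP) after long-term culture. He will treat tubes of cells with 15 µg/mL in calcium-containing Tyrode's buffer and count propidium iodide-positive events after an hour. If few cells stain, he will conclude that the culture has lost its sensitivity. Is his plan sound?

Question 1. Would little staining establish a loss of sensitivity?

No. Susceptible P815 cells can need several times more FPP in physiological buffer than in plain saline with calcium added last. Responses begin near 10 µg/mL in the saline format, whereas 60–120 µg/mL gives clear killing in Tyrode's. Counting cells by cytometry does not remove that difference.

Question 2. How should he prepare the tubes?

He should wash early-passage and late-passage cells twice in calcium-free PBS and resuspend them in calcium-free saline with dye and 0–5 mM KCl. Tubes then receive 0, 6, 9, 12, 18, 30 or 60 µg/mL FPP. After ten minutes, he adds CaCl₂ to 2 mM to start the killing and samples at matched times over an hour. He also needs FPP-only and calcium-only tubes.

Question 3. What could he conclude if the cells now died?

They would still be susceptible. He would not have shown that calcium precipitates FPP in Tyrode's, since saline itself may sensitise cells. He should report reduced sensitivity only if late-passage cells need more FPP than early-passage cells in the same format.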